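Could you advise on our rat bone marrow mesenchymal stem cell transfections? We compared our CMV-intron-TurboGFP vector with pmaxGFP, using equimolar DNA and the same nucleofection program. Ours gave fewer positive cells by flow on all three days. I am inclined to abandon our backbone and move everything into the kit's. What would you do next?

Your plasmids encode different GFPs. Changing pmaxGFP's reporter to its nonaggregating relative TurboGFP can itself lower brightness and percent positive, because dim cells disappear into autofluorescence. Before abandoning anything, put your exact insert, with the same translation start context and position, into the kit backbone. Run yours (A), that construct (B) and pmaxGFP (C) at equimolar doses on several days. Compare percentage and intensity within days, and judge your vector by A/B. Evidence on the reporter penalty is slim, so measure it as B/C. If A matches B, keep your backbone.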